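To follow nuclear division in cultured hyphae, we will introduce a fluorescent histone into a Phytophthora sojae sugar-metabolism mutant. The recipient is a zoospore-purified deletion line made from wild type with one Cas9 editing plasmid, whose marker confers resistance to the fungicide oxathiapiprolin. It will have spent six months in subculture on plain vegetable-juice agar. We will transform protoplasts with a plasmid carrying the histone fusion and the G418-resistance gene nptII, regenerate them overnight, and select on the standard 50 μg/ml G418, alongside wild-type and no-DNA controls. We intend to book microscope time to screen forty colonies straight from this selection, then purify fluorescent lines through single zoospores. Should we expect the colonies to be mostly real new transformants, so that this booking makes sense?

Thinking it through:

G418 will identify new transformants only if the recipient is still sensitive to it, so the first question is what remains from the earlier editing. The Cas9 plasmid may have been lost during six months without selection, or it may have integrated and persisted. Either way, its stated marker confers resistance to oxathiapiprolin, which targets an oxysterol-binding protein relative. G418 acts on the ribosome, so there is no reason for cross-resistance. The line came from wild type through that single plasmid, and nothing in the described history supplies nptII.

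Any surviving Cas9 and guide would be directed at the sugar-metabolism locus and should ignore the histone construct. The deletion itself could slow protoplast regeneration, since rebuilding a wall requires sugars. However, the line has already passed through zoospore purification and months of growth, and poorer regeneration would chiefly reduce colony numbers without allowing sensitive cells to survive the drug.

Untransformed protoplasts will also regenerate overnight and reach the selection plates in large excess. G418 at 50 μg/ml normally suppresses them in this species, and the no-DNA control would reveal appreciable escape before any microscopy began. Colonies that keep growing should therefore mostly have taken up the new plasmid.

Resistance does not guarantee a visible signal. The fusion can be disrupted during integration or silenced, and multinucleate protoplasts can produce hyphae containing both transformed and untransformed nuclei. Some real transformants will consequently be dark or patchy, which is the reason for screening. Even if only one in five were usefully fluorescent, forty colonies would yield about eight candidates, with far less than a one per cent chance of finding none. Zoospores usually contain one nucleus, so the intended purification should then resolve the mixtures.

It is reasonable to expect, with fairly high confidence, that most colonies will be real new transformants. Booking the microscope for forty colonies straight from selection makes sense, and the work can proceed unchanged.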